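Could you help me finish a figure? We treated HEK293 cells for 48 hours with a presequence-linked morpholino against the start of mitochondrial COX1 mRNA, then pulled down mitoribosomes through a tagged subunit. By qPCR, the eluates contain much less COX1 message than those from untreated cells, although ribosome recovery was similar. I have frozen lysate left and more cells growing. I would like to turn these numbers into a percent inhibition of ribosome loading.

Measure COX1 mRNA in that lysate first. Although morpholinos do not cut RNA, this block can rapidly and strongly deplete the message in human cells, inflating your apparent loading defect. Isolated mitochondria do not show this loss.

1. Calculate input fold change as 2^(−ΔΔCt), against both a nuclear reference and several untargeted mitochondrial transcripts. Check mitochondrial DNA too.
2. Calculate relative loading as bound fold change divided by input fold change. Percent inhibition is 100 × (1 − relative loading). Equal falls give no evidence of reduced loading per remaining message.
3. Repeat a few hours after delivery, confirming the block by labeling new mitochondrial proteins under emetine.
4. Include a morpholino binding about 200 nucleotides in, which should spare both synthesis and RNA.

Impaired translation is the proposed cause of depletion, but labs disagree, for unknown reasons, on whether ribosome inhibitors lower this mRNA, raise it or leave it alone. The morpholino evidence comes from one cell line, and transcripts differ, so check the input for every target you plot.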